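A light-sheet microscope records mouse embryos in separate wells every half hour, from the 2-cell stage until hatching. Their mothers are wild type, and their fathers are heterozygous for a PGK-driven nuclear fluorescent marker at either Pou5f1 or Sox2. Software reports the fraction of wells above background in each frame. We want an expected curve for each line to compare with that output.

A well glows if its embryo inherited the cassette, with probability t, and that carrier is detectable at stage s, with probability d(s). Multiplying gives p(s) = t × d(s).

Treating PGK as always active sets d = 1, predicting flat curves at one half. However, the cassette can await strong zygotic transcription of its host, so each locus needs its own d(s). Expect a rise from zero towards one half around eight cells for Pou5f1, but only in blastocysts for Sox2. Evidence for this timing is limited, so genotype the filmed embryos to measure d(s).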